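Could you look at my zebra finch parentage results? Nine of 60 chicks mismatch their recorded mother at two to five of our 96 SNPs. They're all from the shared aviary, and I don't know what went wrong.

My best bet is egg dumping, which is common in zebra finches sharing an aviary, so you may have done nothing wrong. However, two to five mismatches is a little low for an unrelated female if your SNPs are highly informative, so check these possibilities:

1. Another female laid the egg, perhaps a relative of the recorded mother. Run the nine chicks against every aviary adult in CERVUS or COLONY, allowing about 1% error and leaving both parents open. A different pair fitting with zero or one mismatch is strong evidence, and you can correct the pedigree.
2. Some genotypes are wrong. Mismatches recurring at the same SNPs suggest null alleles or poor clustering, so inspect the plots and drop those loci. Low call rates suggest poor DNA, so re-extract those birds.
3. Samples or bands were mixed up. Suspect this if a whole brood fails against its mother, and check the records and resample her.

Do the reassignment first, since it costs nothing. Nest records can back it up, as two new eggs in one day means a second female was laying. If related females remain tied, add SNPs or a few microsatellites, and list those mothers as unknown until then.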